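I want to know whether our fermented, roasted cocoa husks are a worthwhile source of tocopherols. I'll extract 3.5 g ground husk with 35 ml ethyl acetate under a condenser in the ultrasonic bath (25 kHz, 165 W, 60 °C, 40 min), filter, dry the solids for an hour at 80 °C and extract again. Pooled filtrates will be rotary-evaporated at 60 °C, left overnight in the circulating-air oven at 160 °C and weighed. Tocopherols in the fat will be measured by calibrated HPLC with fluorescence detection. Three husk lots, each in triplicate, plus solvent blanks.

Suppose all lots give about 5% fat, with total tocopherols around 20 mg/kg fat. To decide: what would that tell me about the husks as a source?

Taken at face value, 5% fat at 20 mg/kg gives me just 1 mg of tocopherols per kilogram of husk. That fat would be poorer than ordinary cocoa butter, at roughly 100 to 300 mg/kg, so I want to check what the tocopherols went through.

Sonication at 60 °C and drying the solids at 80 °C could cause some oxidation. But these steps are short and fairly mild, and I'd expect modest losses, well short of the tenfold or so needed to change the verdict.

The overnight oven is another matter. About 175 mg of fat will sit as a thin film in moving air at 160 °C for perhaps 16 hours. Tocopherols are consumed within hours at such temperatures, especially with so much exposed surface, so losses of 90% or more are plausible. The fat weight could still look normal. All lots would suffer alike, and neither solvent blanks nor HPLC calibration would reveal the loss.

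So I'd read 20 mg/kg as what survived the oven, and I couldn't use it to reject the husks. Their true content is probably much higher, though roasting may have lowered it and only remeasurement can tell. I'd split the pooled filtrate, using one portion for fat weight and evaporating the other at 40 °C or below, finishing under nitrogen, with BHT and protection from light. I'd also spike some husk with tocopherol before extraction to check recovery, then judge the source in milligrams per kilogram of dry husk.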